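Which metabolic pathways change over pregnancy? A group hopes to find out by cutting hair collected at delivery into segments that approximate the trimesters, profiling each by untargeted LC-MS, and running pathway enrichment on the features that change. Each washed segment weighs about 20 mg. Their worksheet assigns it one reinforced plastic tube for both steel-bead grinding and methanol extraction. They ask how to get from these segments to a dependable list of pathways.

**1. Why could this worksheet lead to the wrong pathways?**

Enrichment inherits any errors in the feature list. Grinding with steel scuffs even reinforced plastic, from which methanol then dissolves contaminants. Some may be mistaken for metabolites, while others can suppress true metabolites until a pathway disappears from the results. Blanks help with the first error but cannot undo the second. The group should therefore shift the dry powder to a clean tube before extraction and weigh what arrives.

**2. How should the revised worksheet read?**

Clean the milling tubes with three rinses of methanol, and the beads with three of water followed by three of isopropanol. Dry them thoroughly. Hold the hair under vacuum for about five hours, until its mass stops falling. Snip it and mill it dry with three beads for around 30 seconds, using spare hair to find the earliest plateau in blank-filtered feature counts.

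Tap the powder into a clean, preweighed tube, holding back the beads, and weigh again. Never scrape or wash the remainder across. Add 1 mL of methanol and sonicate in iced water for one hour. Centrifuge until clear, draw the same volume from every extract into a new tube, and dry it under vacuum at room temperature. Reconstitute in 100 µL of 1:1 acetonitrile and water and pipette into glass inserts. Inject the volume that gives a pooled extract the most features with little saturation.

**3. What must happen before enrichment?**

Keep only features reaching three times their intensity in blanks that underwent every stage, including milling and a mock transfer. Calculate intensity divided by transferred mass, because using the initial 20 mg would make uneven powder recovery resemble a trimester effect.

How much the transfer helps is not well established, so compare feature totals and overall signal in blanks prepared with and without it. Screen the hair extracts for polymer series too, as loaded tubes may wear differently and shed particles into the powder.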